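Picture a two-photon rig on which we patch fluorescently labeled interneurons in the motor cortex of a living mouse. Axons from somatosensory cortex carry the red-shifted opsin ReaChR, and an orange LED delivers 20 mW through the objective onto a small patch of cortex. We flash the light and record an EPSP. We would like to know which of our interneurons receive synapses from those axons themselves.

Notice the 20 mW. In vivo, light that strong releases transmitter even without spikes, presumably by depolarizing terminals directly. You therefore don't need the convulsant 4-aminopyridine, which slice protocols add to rescue release. Apply tetrodotoxin alone to the surface at 1 mM, because slice doses might leave deep cells active. Wait until current injection evokes no spikes, then flash again. Monosynaptic EPSPs remain, and relayed ones disappear. After about 15 cells, compare the groups' original latencies. If they separate cleanly, typically around 5 ms, that boundary classifies later cells without drugs at the same illumination.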